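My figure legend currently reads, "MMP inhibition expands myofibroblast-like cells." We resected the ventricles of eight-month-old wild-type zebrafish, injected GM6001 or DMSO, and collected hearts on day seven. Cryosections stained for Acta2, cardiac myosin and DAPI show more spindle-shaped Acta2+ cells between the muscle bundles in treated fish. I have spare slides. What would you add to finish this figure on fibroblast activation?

Nothing in your staining panel identifies a fibroblast. That matters because the interstitial Acta2+ cells that accumulate with GM6001 in resected zebrafish hearts are negative for a col1a2 fibroblast reporter. Meanwhile, fibroblasts in regenerating hearts switch on postnb and fn1a/b with no detectable acta2 increase. A spindle shape cannot settle identity, and "myofibroblast-like" still implies it.

Change the legend to "GM6001 increases interstitial Acta2+ cells of undetermined identity", adding that such cells lack a fibroblast reporter in this model. On spare slides, probe for postnb and fn1a/b alongside col1a2 and fli1a, which lets you separate fibroblasts from collagen-expressing endocardium. Fibroblast numbers and expression will supply your activation panel.

Then repeat the Acta2 stain in col1a2 reporter fish, covering uninjured hearts and both treatments on days three and seven. Classify about 650 cells per heart for reporter and Acta2, omitting vessel-associated Acta2+ cells. Calculate double-positive cells divided by total Acta2+ cells. The fraction will probably be close to zero, but a single reporter can miss cells, so verify it with tcf21.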